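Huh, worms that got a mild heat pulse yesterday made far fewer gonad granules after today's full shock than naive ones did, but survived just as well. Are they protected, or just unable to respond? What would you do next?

My bet is protection, since a mild pulse induces chaperones that can make the same shock less disruptive. Equal survival doesn't settle it, though, especially if nearly everyone survives. I'd try these in order:

1. Shock both groups 2°C hotter, scoring at several times. Granules returning in primed worms would show a raised threshold or a delay. Check reporter brightness too, because less protein can mean fewer granules. Score the core and oocytes separately: rearing at 24°C can suppress large core granules while oocytes still respond, though a brief pulse may not do the same.
2. Count viable progeny daily after the usual shock, including unshocked controls for both groups. Better preserved fertility in primed worms indicates germline protection, whereas worse fertility suggests a failed response.
3. If it's still unclear, measure puromycin incorporation in dissected gonads. Continued translation during shock favours protection, while shutdown without granules points to impaired assembly.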